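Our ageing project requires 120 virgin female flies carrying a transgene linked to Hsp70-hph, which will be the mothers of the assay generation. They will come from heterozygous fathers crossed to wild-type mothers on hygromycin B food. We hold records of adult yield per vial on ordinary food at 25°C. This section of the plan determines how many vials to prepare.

The usual estimate takes one quarter of ordinary yield, which assumes that carriers survive the drug. Without induction, many hph carriers may die. We will therefore apply 37°C for 30 minutes on days 1, 3, 5 and 7. Since the need varies by insertion and the evidence is limited, we will first test doses with and without heat, choosing the lowest that eliminates non-carriers while sparing carriers. Required vials equal 120 divided by (heat-shocked vehicle yield × 0.25 × fraction of carriers surviving), plus spares for missed virgins and infertile crosses.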